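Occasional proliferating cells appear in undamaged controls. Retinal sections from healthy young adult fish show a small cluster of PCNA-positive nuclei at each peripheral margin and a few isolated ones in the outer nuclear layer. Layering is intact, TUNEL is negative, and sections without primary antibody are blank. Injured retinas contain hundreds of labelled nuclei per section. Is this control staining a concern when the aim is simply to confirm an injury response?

No, that is the normal pattern for a healthy fish retina. The clusters at each edge are the ciliary marginal zone, which adds neurons as the eye grows, and the isolated outer nuclear layer cells are almost certainly rod precursors. Intact layering, negative TUNEL and blank no-primary sections give you no reason to suspect damage or background staining. The marginal cells are also a handy internal positive control, showing that retrieval and PCNA staining worked on each slide.

With hundreds of labelled nuclei after injury, you can go ahead and quantify. Count PCNA-positive nuclei in about three comparable sections per fish, excluding the marginal zone by the same rule in both groups, for example the outermost 100 to 200 µm. Express counts per length of retina, average them to one value per fish, and report the control value as your baseline.

It's worth scoring the inner and outer nuclear layers separately. Inner layer clusters are characteristic of Müller glia and their progenitors, while an increase confined to the outer layer suggests mainly rod precursors. An occasional inner layer cell in a control is normal too. You don't need additional markers to confirm a proliferative response, and a sentence in the figure legend identifying the control labelling as normal growth will be enough for readers.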